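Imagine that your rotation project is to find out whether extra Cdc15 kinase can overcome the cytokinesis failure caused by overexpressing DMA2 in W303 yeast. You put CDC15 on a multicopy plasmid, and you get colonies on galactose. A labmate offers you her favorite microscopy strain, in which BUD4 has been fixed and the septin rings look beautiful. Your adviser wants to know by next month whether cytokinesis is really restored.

Do the experiment with both versions of BUD4, and judge each stage of rescue on its own. W303 normally makes a truncated Bud4, and fixing it stabilizes split septin rings. Unfortunately, it can also change suppression. Give DMA2-overexpressing cells hyperactive Tem1, and they clear septins and proliferate with either version, but cytometry shows restored division only with the truncated one. Use your labmate's strain for everything, then, and you may undersell your suppressor. Combine her strain's movies with your strain's cytometry, and you may claim a complete rescue that the filmed cells never achieved.

So make eight strains. You want empty vector, excess Dma2, extra Cdc15 and both together, with each allele. Put Shs1-mCherry and Myo1-GFP in all of them. Could you just knock out BUD4 to mimic the truncation? No, because the knockout itself relieves the septin block.

Next, run spot assays and cytometry on all eight. Arrest in G1, add galactose, release 30 minutes later, and sample into the second cycle. If 1C comes back, cells divided. If 4C builds up, they replicated without separating. Include uninduced cultures, since full-length Bud4 can harm some strains even before induction.

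Then film the four repaired strains, plus at least the truncated defective and suppressed ones, about every two minutes. Call each collar split, cleared or persistent, remembering that rescued cells often skip the double ring. Record constriction separately. It normally follows splitting by four to five minutes. Rebudding tells you that a stuck cell has failed cytokinesis and is not arrested in mitosis.

Finally, confirm the defect and assemble the evidence within each background before comparing them. Constriction without returning 1C points toward septation or separation, while colonies only show growth over days. Nobody knows the mechanism of this allele effect, and some rescues escape it, so you have to test Cdc15 yourself.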